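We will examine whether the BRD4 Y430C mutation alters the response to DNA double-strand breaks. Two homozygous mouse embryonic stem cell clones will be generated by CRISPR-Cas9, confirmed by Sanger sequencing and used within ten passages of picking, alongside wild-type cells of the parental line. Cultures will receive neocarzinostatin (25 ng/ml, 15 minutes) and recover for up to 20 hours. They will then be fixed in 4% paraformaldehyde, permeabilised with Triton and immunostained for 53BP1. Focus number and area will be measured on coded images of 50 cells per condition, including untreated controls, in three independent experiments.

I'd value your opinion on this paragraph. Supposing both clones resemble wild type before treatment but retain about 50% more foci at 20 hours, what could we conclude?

Let's follow the cells through the procedure, starting with editing and picking. Single-cell cloning can fix a chromosome gain, and mouse embryonic stem cells are prone to trisomy 8 or 11, which Sanger sequencing won't reveal. Could an extra chromosome 11 explain the result? It adds only roughly 2–3% to the DNA of a diploid cell, so extra target material cannot give 50% more foci. We would need a gene dosage effect that substantially changes recovery, leaves untreated cells looking normal and is present in both clones but largely absent from the parent. That is possible, but with two independently derived, early-passage clones it is much less likely than the mutation they share. A chromosome copy-number check would be cheap reassurance.

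Next we add neocarzinostatin. Its chromophore is light-sensitive and activated by thiols, including the mercaptoethanol usual in stem cell medium, so the effective dose depends on handling. With the same medium and a fresh dilution used side by side, though, we have no reason for it to favour the mutants across three experiments. The drug also triggers checkpoints, which can shift DNA content and focus counts. A 50% difference from DNA content alone would need a very large shift between genotypes, and that would itself be an altered damage response.

Then we fix and permeabilise. Paraformaldehyde followed by Triton preserves 53BP1 foci well, and because fixation comes first, weaker chromatin binding by mutant BRD4 should not cause selective extraction of 53BP1.

So we could reasonably conclude that Y430C alters the response to double-strand breaks, leaving more 53BP1 foci late in recovery without an evident baseline increase. This is consistent with slower repair or prolonged damage signalling, although foci alone cannot distinguish unrepaired breaks from 53BP1 that lingers. The earlier recovery points will tell us whether the mutants form more foci initially or clear them more slowly. The design is sound for that conclusion.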